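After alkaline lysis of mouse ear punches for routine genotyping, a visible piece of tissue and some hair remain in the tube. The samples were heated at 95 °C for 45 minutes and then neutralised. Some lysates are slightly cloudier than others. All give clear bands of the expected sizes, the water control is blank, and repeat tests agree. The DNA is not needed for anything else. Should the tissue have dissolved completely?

No, leftover tissue and hair are normal. Alkaline lysis releases enough DNA for PCR without digesting the punch, and the variable cloudiness is just suspended debris. With clear bands, a blank water control and matching repeats, there is nothing to change.

Keep taking 1 to 2 µl from the top of the lysate, spinning briefly if debris gets into the tip. Lysates keep for weeks at 4 °C, or longer at minus 20 °C. If one ever amplifies poorly, try a 1:5 dilution first to reduce inhibitors.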